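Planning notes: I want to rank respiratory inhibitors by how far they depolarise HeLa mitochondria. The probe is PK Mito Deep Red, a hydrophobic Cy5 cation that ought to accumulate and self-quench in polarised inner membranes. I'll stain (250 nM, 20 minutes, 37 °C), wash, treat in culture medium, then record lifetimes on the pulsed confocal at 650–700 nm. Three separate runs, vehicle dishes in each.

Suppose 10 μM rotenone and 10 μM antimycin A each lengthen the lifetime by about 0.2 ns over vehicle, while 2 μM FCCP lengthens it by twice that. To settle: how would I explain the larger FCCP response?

Let's start with what lengthens the lifetime. As potential falls, dye leaves the inner membrane and self-quenching eases. We stain before treating, so loading should match across dishes, but what won't vehicle subtraction cancel?

One candidate is pH, since FCCP also collapses the pH gradient, acidifying the matrix by roughly half a unit to one unit. To explain the extra 0.2 ns, our dye would need appreciable pH sensitivity between about 7 and 8. The Cy5 chromophore carries a permanent charge and has no group titrating there, so we can set that aside.

Now we compare what each drug leaves working. Rotenone blocks complex I and antimycin blocks complex III, but the membrane stays fairly proton-tight. HeLa cells in culture medium make plenty of glycolytic ATP, so ATP synthase can run backwards and, together with adenine nucleotide exchange, sustain part of the potential. FCCP carries protons straight back in, defeating that support too.

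So we read the larger response as greater depolarisation, ranking FCCP above rotenone and antimycin, which roughly tie. Quenching needn't be linear in voltage, so twice the shift doesn't imply twice the millivolts. If we add oligomycin, both inhibitors should move towards the FCCP value.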